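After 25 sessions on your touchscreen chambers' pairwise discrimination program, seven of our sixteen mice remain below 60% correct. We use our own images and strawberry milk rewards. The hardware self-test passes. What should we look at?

The images are my first suspect, as most healthy mice learn an easy pair well within 25 sessions. Run the seven on a standard pair, such as fan and marbles, for five to ten sessions. If they improve, make yours more distinct in pattern, matched for size and brightness.

Meanwhile, check the logs. Failures sharing a rewarded image suggest an image preference. A strong side bias calls for checking that correction trials are on. Unfinished sessions or slow reward collection suggest low motivation, so review feeding, usually to 85 to 90% of free-feeding weight.

If failures cluster by chamber, test touches and milk delivery by hand, since a self-test can miss clogged tubing. If nothing turns up, repeat the last pretraining stage before restarting.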